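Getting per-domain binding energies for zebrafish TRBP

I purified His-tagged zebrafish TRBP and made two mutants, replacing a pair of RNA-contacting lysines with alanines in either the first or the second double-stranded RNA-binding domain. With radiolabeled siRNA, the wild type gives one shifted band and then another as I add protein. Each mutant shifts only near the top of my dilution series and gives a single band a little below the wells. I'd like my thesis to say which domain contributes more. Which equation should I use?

Accepted answer: The equation is ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], but it gives a domain's contribution only when both complexes have the same stoichiometry. Yours may not. TRBP with one domain disabled can bind siRNA less tightly and still build a larger complex, apparently a multimer, that runs as one band.

Put the mutants beside low and high concentrations of wild type. Running above its upper band is a warning, although removing lysines also changes charge.

The key test is gel filtration of each protein with siRNA at a minimum of three concentrations bracketing half-maximal binding. Blot the fractions for TRBP. Constant size supports a defined complex, whereas growing size suggests multimerization. Include protein alone and siRNA alone, since the duplex looks heavier than it is against protein standards. Use light scattering if the copy number stays unclear.

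If stoichiometries differ, give apparent Kd values with the sizes, and compare the domains using isolated versions you have shown to be monomeric. Check your own preparations, because even related proteins can respond differently to equivalent mutations.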